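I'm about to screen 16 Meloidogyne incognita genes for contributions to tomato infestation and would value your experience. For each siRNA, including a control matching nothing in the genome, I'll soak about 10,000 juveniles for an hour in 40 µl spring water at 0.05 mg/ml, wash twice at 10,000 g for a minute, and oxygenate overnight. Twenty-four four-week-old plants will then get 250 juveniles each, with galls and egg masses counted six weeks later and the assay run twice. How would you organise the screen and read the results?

Let's follow one juvenile. It spends an hour crowded into 40 µl, where oxygen may dip, then gets two brief spins and a night of aeration. Juveniles generally tolerate that, and our control gets identical handling, so it shouldn't create gene-specific hits. We can check motility before inoculation and count out 250 live animals per plant.

Meanwhile, siRNA can enter through sensory and other openings without feeding, though knockdown will vary by gene and tissue. Our juvenile then finds a root, invades and starts a feeding site over the next few days. Silencing will probably fade over days, long before we count. Does that erase the result? It shouldn't for early functions, because a juvenile that fails to establish leaves no egg mass. Genes needed only later could be missed.

Each treatment needs 6,000 juveniles, so we need 60% recovery, and seventeen treatments take 408 plants per run. If we split that into batches, each gets its own control and a common hatch, with matched delays before inoculation, since waiting juveniles burn their reserves. We can use leftovers for qPCR at inoculation, adding spare soaks if needed.

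I'd run the screen as planned and compare each gene with its concurrent control, remembering that the 24 plants share one soak. Fewer galls and egg masses in both runs suggest impaired invasion or establishment, while normal galling with fewer egg masses suggests impaired development. Poor motility points to general fitness. We then confirm hits with a second siRNA and treat negatives as unresolved.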